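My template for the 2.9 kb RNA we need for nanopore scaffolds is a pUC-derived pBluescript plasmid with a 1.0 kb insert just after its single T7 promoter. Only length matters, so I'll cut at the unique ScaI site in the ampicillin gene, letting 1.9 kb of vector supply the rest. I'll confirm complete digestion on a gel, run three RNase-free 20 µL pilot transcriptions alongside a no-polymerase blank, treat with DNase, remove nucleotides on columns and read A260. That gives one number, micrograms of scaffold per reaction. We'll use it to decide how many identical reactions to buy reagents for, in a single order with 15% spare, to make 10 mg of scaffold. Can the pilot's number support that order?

Let's follow what ends up in that absorbance reading. Uncut plasmid would give overlong transcripts, but you're checking the digest. ScaI leaves blunt ends, so there's no 3′ overhang to encourage spurious initiation. DNase and the columns remove template and nucleotides, and the blank shows what slips through. So A260 should be a fair measure of total RNA. To call it scaffold, though, nearly all of that RNA has to be 2.9 kb long.

That makes me wonder about the 1.9 kb of vector. You're using it as filler, but what does the polymerase actually cross? Going from the insert to ScaI by that route, it passes through the pUC replication origin before reaching the ampicillin gene. The origin encodes its own structured RNAs, and in this direction you'd be copying it in the same sense as RNA I, which ends in a terminator, a hairpin followed by a run of U residues. T7 polymerase can stop at that kind of signal. So there's a specific risk that some transcripts end roughly a kilobase into the vector, giving a product of around 2 kb.

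Would anything in the pilot reveal that? Your gel looks only at the DNA, and RNase-free handling doesn't prevent termination. A 2 kb RNA would be retained by the column and absorb just like scaffold. All three replicates could agree beautifully and share the same bias.

Perhaps the spare covers it? With 15% extra, you need at least 1/1.15, or 87%, of the RNA mass to be full length. If just one polymerase in five stopped at 2 kb, the full-length share would be about 85%, and your margin would be gone before any losses from removing the short product. I don't know the termination rate under your conditions, but nothing here keeps it below that level, and you only get one order.

So the A260 number alone can't support the purchase. Run the same pilot RNA on a denaturing gel with an RNA ladder, and multiply the total yield by the mass fraction at 2.9 kb. If shorter products need removing, put the pilot material through that purification too, and size the order from the full-length micrograms you recover per reaction.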